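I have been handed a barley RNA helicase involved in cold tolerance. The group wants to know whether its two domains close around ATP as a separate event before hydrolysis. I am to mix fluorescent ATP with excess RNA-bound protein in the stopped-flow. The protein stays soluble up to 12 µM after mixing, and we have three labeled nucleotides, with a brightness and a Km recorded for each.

My instinct is to take the brightest, but I need to think about where the label ends up. It becomes diphosphate, and if that leaves the protein, its enhancement disappears. Should closure be slow and both cleavage and release fast, this loss will run at the closure rate and could erase the rise I am looking for. Neither brightness nor Km warns me of that.

Most of my effort therefore belongs with the three diphosphates. I will measure their binding to the protein-RNA complex, fit kobs = kon[diphosphate] + koff, and take Kd = koff/kon. Intercepts are imprecise, so I will confirm koff with an unlabeled ADP chase.

The fraction retained is about [E]/([E] + Kd). At my 12 µM ceiling, a Kd of 1 µM would keep over 90% bound, whereas 50 µM would keep only a fifth. I will take the best retainer, as long as its triphosphate is hydrolyzed and binds several times faster than the following step. The reaction will contain 12 µM protein, 2 µM nucleotide and saturating RNA.

I will also mix in the diphosphate under the same conditions. Reaching the same final fluorescence would support both reactions ending in one product complex.

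Next come quench-flow for cleavage and a biosensor for phosphate release. If both keep pace with a slow fluorescence phase, the bottleneck could still be either cleavage or something before it. To decide, I need ATPγS with the same label, verified to remain essentially intact throughout the trace. A slow phase that persists would point to a change before cleavage. Its rate should plateau as I raise the protein, and it should survive with a single-isomer label.

Whatever rates I obtain belong to that analog. If all three products bind weakly, I will put release into the model and report that a flat trace leaves closure undecided.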